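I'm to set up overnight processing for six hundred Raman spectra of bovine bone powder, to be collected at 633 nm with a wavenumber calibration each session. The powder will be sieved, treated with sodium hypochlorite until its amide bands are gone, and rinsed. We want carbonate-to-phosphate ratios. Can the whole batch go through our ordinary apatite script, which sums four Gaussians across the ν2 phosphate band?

Drift between sessions might upset a script with fixed peak positions, but the calibrations cover that.

The script does assume that everything under the envelope is phosphate. When another constituent scatters at those wavenumbers, a fit will stretch to include it and overstate the target. In whole bone the organic matrix does so near 393 cm⁻¹, pulling carbonate-to-phosphate ratios down. For that material I'd fit 375–500 cm⁻¹ with a fifth Gaussian near 392 cm⁻¹ and discard its area.

But that shoulder requires matrix, and the hypochlorite will have stripped it out, as the loss of the amide bands will confirm. Deproteinised bone is just the material for which four components are appropriate. I'll queue all six hundred with the existing script and use the summed areas as they come.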